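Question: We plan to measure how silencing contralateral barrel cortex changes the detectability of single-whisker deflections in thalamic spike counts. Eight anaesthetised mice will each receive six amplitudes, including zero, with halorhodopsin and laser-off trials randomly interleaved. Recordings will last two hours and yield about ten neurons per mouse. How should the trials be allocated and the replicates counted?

Model answer: Drift over two hours is the obvious concern, but interleaving spreads it across conditions.

One-sided silencing suggests a subtler problem, in which removing a signal also disturbs whatever acts on it. Behaving mice can lean toward "no" with contralateral silencing and "yes" with ipsilateral silencing, probably through circuit imbalance. Findings conflict between labs, so behavioural studies should check with both unilateral conditions and a bilateral one.

A reporting bias needs a report, however. These mice are anaesthetised, and detectability is calculated from spikes, so there is no choice to distort.

Divide trials equally between silencing and laser-off at each amplitude. Calculate each neuron's change in d′, average within each mouse, and give the mean effect and its interval using the eight mice as replicates.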